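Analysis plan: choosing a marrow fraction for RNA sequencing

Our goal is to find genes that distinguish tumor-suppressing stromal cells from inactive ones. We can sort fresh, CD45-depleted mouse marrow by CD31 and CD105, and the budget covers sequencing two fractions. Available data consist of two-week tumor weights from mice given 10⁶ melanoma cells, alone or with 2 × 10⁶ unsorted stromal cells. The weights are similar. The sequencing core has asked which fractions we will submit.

The choice of fractions depends on an assay that can reveal suppression, so we will first retest unsorted stroma at a much lower dose. Two stromal cells per tumor cell can show nothing even when one per ten works clearly, and equal numbers may give only a hint. Ranking fractions at our present dose could lead us to label active cells as inactive.

Stage 1 establishes the dose. With melanoma fixed at 10⁶ cells, we will assign about twelve mice each to no stroma, 10⁵, 10⁶, and 2 × 10⁶ stromal cells. An optional 3 × 10⁴ arm will explore the lower end. The deciding contrast is two-week tumor weight at 10⁵ versus none. We will not shrink the tumor inoculum, which would increase the stromal excess, or add stroma to compensate for poor survival, since its action is probably early. Reports from different laboratories conflict, and this stage checks whether the decline with dose occurs in our hands.

Stage 2 confirms the best dose using independent donors. An equal number of CD45-positive cells will serve as the specificity control.

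Stage 3 compares fractions at that working dose. We will test CD31-positive cells, CD31-negative cells bearing CD105, and cells lacking both markers, alongside unsorted stroma and tumor alone. We expect the double-negative cells to be most active and the CD31-positive cells to be inactive, but the measured weights will decide which pair is sequenced.

Stage 4 guides interpretation of the gene list. We will quantify Ly6G-positive cells in tumors and give depleting or isotype antibody to mice with and without stroma. This separates loss of suppression from the shrinkage that depletion can cause alone.

If no dose suppresses growth, we will postpone sequencing and record a null for the range examined. Any genes we nominate will pertain to fresh cells co-injected in this model.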